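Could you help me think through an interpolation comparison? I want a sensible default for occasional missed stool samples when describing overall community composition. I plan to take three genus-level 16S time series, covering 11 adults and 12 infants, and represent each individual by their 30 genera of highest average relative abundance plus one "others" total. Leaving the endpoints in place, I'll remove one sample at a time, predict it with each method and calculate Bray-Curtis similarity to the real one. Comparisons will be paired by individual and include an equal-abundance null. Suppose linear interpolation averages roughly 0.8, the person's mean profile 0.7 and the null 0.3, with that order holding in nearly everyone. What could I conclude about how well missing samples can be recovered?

I first want to know whether the predictions differ in anything besides their use of time. The equal-abundance null knows nothing about which genera dominate, so beating it is easy. The personal mean is the informative comparison, and moving from 0.7 to 0.8 removes about a third of its error. If that mean includes the hidden sample, it has a small unfair advantage. I would recompute it without that sample, but doing so should only strengthen interpolation's lead.

Next I wonder whether pooling into "others" really cancels between methods. It needn't cancel exactly, because errors among rare genera disappear inside the total, and the methods may make different errors there. However, the inflation in similarity cannot exceed that bin's share of the community. A person's top 30 genera usually cover the great majority of stool reads, so I would expect roughly a few hundredths at most, with much of that shared by both methods. That is unlikely to erase a consistent gap of 0.1.

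Finally, I ask whether a deleted sample resembles a missed one. Removing one point leaves its neighbours in place, which matches the intended use for occasional gaps. Samples missed because of diarrhoea or antibiotics would be harder to predict, but that limits the use during disturbances without undermining the ordinary case.

I would conclude that linear interpolation is a sensible default for isolated missing samples at these sampling intervals. It recovers about 80% of the measured composition, in the sense of overlapping relative abundance across these 31 categories. Much of that comes from each person's stable profile, with nearby samples adding a consistent improvement. I would report adults and infants separately and flag imputed points, without extending the claim to rare genera, long gaps or abrupt events.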